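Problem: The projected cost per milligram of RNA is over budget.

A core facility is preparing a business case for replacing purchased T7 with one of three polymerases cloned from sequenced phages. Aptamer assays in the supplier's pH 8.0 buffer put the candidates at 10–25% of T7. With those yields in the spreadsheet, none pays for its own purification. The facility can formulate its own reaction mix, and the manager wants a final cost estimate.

Possible cause: The spreadsheet uses yields from a buffer designed for T7. Some related enzymes work best close to pH 6.5, so their reaction cost per milligram could be overstated roughly two- to sixfold. A recheck at 7.0 may reveal little of this.

Remedy: Remeasure before costing.

1. Assay all three and T7 at 37 °C in 40 mM MES at pH 6.5 and HEPES at 7.5. Verify pH in the warm, complete mix. Acidified Tris will not hold it reliably.
2. For any that remain weak, cover pH 6–9 by half units.
3. Dilute samples into one neutral dye buffer, subtract blanks and locate each enzyme's best condition.
4. Under that condition, transcribe a typical customer template. Measure purified mass and determine the intact fraction on a denaturing gel, because fluorescence does not translate directly into saleable RNA.
5. Enter cost per usable milligram = reaction cost / (total milligrams × intact fraction).

Acid preference is documented for very few enzymes, so budget for a gain only after you have measured it.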